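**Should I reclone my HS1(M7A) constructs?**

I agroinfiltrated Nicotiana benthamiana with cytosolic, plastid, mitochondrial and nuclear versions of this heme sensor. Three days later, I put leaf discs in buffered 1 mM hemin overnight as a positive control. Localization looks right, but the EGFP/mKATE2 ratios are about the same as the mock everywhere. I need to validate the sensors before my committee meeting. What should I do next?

**Accepted answer**

Keep your constructs and retest them with 5-aminolevulinic acid (ALA) and gabaculine, which change how much heme the cells make themselves. Working sensors can give exactly your result in a plain hemin bath, cytosol included, so you have no evidence yet that yours are broken or saturated. The hemin probably isn't getting in, although that explanation is unproven.

Start with fresh discs from equally old leaves, since younger ones run higher in labile heme. Concentrate on the cytosol, plastids and mitochondria. The nucleus responds too weakly to either chemical to be useful for validation.

To increase heme, incubate discs in darkness for roughly 24 hours with the precursor ALA at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4. The ratio should drop as the dose climbs, because heme quenches EGFP.

To deplete heme, incubate other discs for 24 hours with the synthesis inhibitor gabaculine at 0, 125, 250 and 500 µM. The ratio should climb, perhaps by about half. Extend the dose range if necessary.

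Calculate summed EGFP over summed mKATE2 per region, and compare each construct with its own mock. It passes if the two treatments move it in opposite directions and its resting ratio doesn't depend on expression level. If M7A responds weakly, try ordinary HS1. Neither gives you a concentration this way.

Results elsewhere are mixed and replication is modest, so check for yourself by repeating hemin beside the ALA. If only ALA works, suspect delivery. Adding surfactant is an untested fix, and you would need a cytosolic response against a matched vehicle before trusting it.

Don't try to settle this by extracting total heme. Extracts include hemin stuck to the surface and heme from Agrobacterium, and the total may barely change when the labile pool does.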